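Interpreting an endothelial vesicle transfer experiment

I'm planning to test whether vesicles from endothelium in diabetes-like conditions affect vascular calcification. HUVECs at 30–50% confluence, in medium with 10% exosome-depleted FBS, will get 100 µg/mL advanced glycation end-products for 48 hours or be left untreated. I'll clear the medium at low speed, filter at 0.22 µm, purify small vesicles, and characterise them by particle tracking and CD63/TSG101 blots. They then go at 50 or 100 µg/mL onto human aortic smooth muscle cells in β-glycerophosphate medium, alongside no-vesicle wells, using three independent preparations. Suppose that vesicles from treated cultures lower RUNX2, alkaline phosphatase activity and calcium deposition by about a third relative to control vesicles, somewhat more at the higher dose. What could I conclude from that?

My first thought is whether I would be comparing vesicles from dying cells with vesicles from healthy ones. Glycation end-products can cause apoptosis, but 100 µg/mL for 48 hours is a moderate exposure that generally leaves most HUVECs alive. Clearing and filtration remove apoptotic bodies and large debris, though not every small fragment. Death would have to supply a sizeable share of the preparation, and debris from dying cells tends to nucleate mineral, which runs against the result. I'd check viability at harvest, but I don't think this is the likely explanation.

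The treated medium also contains glycated protein that the control lacks, so its carryover wouldn't cancel. Assuming it is glycated albumin, it adds only about 3% to the several milligrams per millilitre of serum protein, and purification should remove most of it. Any that reached the smooth muscle cells would be expected to raise RUNX2 and calcification through RAGE, again the opposite direction.

Then I wonder whether equal protein means equal vesicles. If control vesicles promoted calcification and the treated preparation held fewer per microgram, dilution could look like protection. That would probably take a substantial difference in purity, which I would see in my particle-to-protein ratios. My no-vesicle wells also show whether treated vesicles actually suppress calcification or merely promote it less.

So I would conclude that small-vesicle preparations from HUVECs exposed to glycation end-products reduce osteogenic differentiation and calcification of these smooth muscle cells by about a third relative to control vesicles. The agreement of RUNX2, alkaline phosphatase and calcium supports a cellular effect, and the dose trend adds modest support. I would call it protective if values also fell below the no-vesicle wells. It wouldn't yet identify the active cargo or show that the same happens in diabetic arteries.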